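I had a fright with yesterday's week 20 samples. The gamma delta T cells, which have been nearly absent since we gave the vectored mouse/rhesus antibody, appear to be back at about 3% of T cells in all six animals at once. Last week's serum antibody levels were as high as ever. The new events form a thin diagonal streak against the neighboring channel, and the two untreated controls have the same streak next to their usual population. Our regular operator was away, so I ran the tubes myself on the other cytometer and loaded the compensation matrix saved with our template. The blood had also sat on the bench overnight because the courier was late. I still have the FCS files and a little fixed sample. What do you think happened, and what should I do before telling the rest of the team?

This is almost certainly a compensation artifact, and the cells are very likely still depleted. A matrix from one cytometer doesn't transfer to another, and uncorrected spillover produces just this kind of thin diagonal. The same streak in the controls, alongside their real population, and its simultaneous appearance in six animals with high antibody levels both argue against recovery.

The overnight delay is the other plausible contributor, because dying cells autofluoresce and bind antibodies nonspecifically, and tandem dyes can degrade in handling. I'd sort it out in this order:

1. Run single-stain controls on the cytometer you used, with yesterday's settings and the same antibody lots, plus unstained cells. Calculate a new matrix and apply it to your existing FCS files, which normally retain the uncompensated data. If the streak collapses while the controls keep their usual population, you have your answer.
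2. Gate tightly on time, singlets, lymphocytes and live cells, if you included a viability dye, then backgate any remaining streak. Odd scatter or signal in unrelated channels points to dead cells or aggregates, which compensation won't fix.
3. If doubt remains, run the fixed sample from a treated animal and a control on the usual cytometer with its proper compensation. Do this soon, since tandem dyes deteriorate after fixation.
4. If it's still ambiguous, stain fresh blood at the next bleed with a viability dye and a fluorescence-minus-one control for the gamma delta channel. Real recovery should form a distinct CD3-positive cluster like the one in the controls.

Avoid adjusting the matrix by eye until the streak disappears, and keep the original analysis with a note of the instrument change and delay. Flag week 20 absolute counts as less reliable because the blood was old.

You can tell the team now that week 20 shows a probable compensation artifact, also present in the controls, and that you're reanalyzing it. Saving a separate template for each cytometer should prevent a repeat.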